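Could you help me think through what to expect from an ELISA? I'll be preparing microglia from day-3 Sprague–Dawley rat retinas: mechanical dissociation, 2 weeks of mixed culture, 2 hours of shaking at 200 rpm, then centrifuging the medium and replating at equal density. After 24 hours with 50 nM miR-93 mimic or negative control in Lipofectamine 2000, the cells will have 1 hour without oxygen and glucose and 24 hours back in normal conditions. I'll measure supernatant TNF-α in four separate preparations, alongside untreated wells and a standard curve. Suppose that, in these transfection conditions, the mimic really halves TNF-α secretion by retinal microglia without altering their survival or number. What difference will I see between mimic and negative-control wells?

The ELISA measures TNF-α accumulated from all the cells in a well. With equal plating and no effect on survival or number, halving secretion per microglial cell should halve the concentration, provided microglia supply nearly all of it.

That makes it worth considering what else comes off during shaking. Some Müller glia or astrocytes may detach, and any TNF-α they release independently of the mimic would dilute the effect. However, after two weeks in mixed culture, few neurons remain and the other glia form a firmly attached layer, with microglia sitting loosely on top. Shaking for two hours at 200 rpm exploits that difference and usually yields roughly 90% microglia or better. Activated microglia also make considerably more TNF-α per cell than the likely contaminants, so their share of the cytokine should exceed their share of the cells.

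Even if other cells supplied a generous 10% of the control signal and ignored the mimic completely, the mimic wells would read 0.9 × 0.5 + 0.1, or 55% of control. That would be hard to distinguish from 50% given ordinary well-to-well variation. To shrink the reduction to a quarter, contaminants would have to produce half of all the TNF-α, which is implausible for this preparation.

Both groups also share the same cell suspension, Lipofectamine exposure and oxygen–glucose deprivation, and the halving you specify already allows for transfection efficiency. Absolute concentrations will probably vary among your four preparations, so convert the readings using the standard curve and compare mimic with control within each preparation.

You should see about 50% less TNF-α in the mimic wells than in the negative-control wells. For example, a control value of 400 pg/mL would fall to roughly 200 pg/mL.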